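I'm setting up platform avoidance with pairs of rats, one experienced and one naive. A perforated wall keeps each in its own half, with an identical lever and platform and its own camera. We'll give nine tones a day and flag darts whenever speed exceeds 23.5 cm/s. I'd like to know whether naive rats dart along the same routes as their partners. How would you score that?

Identity swaps usually top the list in paired tracking, but your wall and separate cameras remove that risk. The subtler issue is that you want an itinerary from a detector that responds only to haste. It stays silent while an animal gathers speed or brakes, so it can drop both ends of a trip.

A naive rat that leaves the lever hesitantly and then bolts could receive a platform-only label, while a partner that bolts at once is credited with the crossing. You would miss trips and could read a difference in pacing as one in route.

The flagged frames may hold only part of the movement, so widen the view before comparing animals. Merge flags less than 0.8 s apart, then take an additional second before and after each dart. Plot the before, during and after portions in three colors. Classify the dart and the full trace separately as lever, platform, both or neither, noting the order of visits for direction. Present both, and answer your route question from the full traces.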